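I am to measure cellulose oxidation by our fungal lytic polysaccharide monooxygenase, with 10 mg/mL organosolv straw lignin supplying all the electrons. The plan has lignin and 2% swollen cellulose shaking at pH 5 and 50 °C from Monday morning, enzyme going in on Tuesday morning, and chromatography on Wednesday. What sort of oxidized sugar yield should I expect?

I notice that the mixture spends a day wet and warm before my clock starts. Chemistry needn't wait for me, so Tuesday's material may differ from Monday's. I'm reminded of MITOL, a mitochondrial membrane protein that can turn up in the soluble fraction of broken cells, possibly because an enzyme keeps extracting it during handling.

My slurry could drift too, though that analogy can't say which way. I'd have guessed upward, since dissolved phenolics seem to ferry the electrons. In fact, a day's warm pre-incubation can give less oxidized sugar, even with nothing discarded, for reasons unknown. So I may get a yield that undersells this lignin. Other labs' experience is mixed, so I need my own check.

I'll leave the lignin dry until Tuesday, then add it, cellulose, buffer and enzyme together. Replicate tubes on the original schedule will run alongside, all getting 24 hours with enzyme. After subtracting blanks, I'll divide held peak area by fresh, and allow Monday assembly only if the ratio is near or above one.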